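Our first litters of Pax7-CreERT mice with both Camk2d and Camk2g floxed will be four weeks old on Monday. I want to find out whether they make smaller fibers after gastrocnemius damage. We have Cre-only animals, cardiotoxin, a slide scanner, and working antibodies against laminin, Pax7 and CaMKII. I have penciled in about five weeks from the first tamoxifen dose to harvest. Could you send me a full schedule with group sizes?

Allow about eighteen weeks and two injuries. Quiescent satellite cells can still contain CaMKII three months after tamoxifen, and existing fibers keep their working genes. Your schedule would thus favor finding no effect. One complete round of regeneration should dilute the protein and supply the fibers with knockout nuclei.

Handle both genotypes identically.

1. Assign six to eight mice per group to the final measurement, plus a separate cohort for the checks at week 16. Plan for a modest reduction in fiber area, around 10 to 15 percent.
2. Starting Monday, give tamoxifen for six days running, then once weekly until week 8.
3. At week 8, inject the gastrocnemius with cardiotoxin to begin depletion.
4. Leave the muscle to regenerate for eight weeks.
5. At week 16, isolate myoblasts from the separate cohort's injured muscle and blot for CaMKII against controls. This step decides whether you proceed, and PCR cannot replace it. If a band remains, look for unrecombined cells and contaminating fibroblasts.
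6. In that cohort, also measure fiber size and count Pax7-positive cells to reveal deficits left by the first repair.
7. Differentiate some myoblasts and count nuclei per myotube. Deficient cells manage two or three nuclei but seldom form large myotubes, which a fusion index can hide.
8. With depletion confirmed, reinjure the same gastrocnemius in the main cohort.
9. Harvest 14 days later and measure fiber cross-sectional area over whole sections. This is your primary outcome.

By then, fibers and stem cells will both carry the deletion, so smaller fibers will not prove a stem-cell-specific or self-renewal defect. The kinase probably acts in growing myotubes.

The expected effect size is uncertain, the evidence for persistence is preliminary, and the advantage over single injuries or shorter intervals has not been tested directly. Blotting fresh satellite cells just before the first injury will show how much protein your own mice retain.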